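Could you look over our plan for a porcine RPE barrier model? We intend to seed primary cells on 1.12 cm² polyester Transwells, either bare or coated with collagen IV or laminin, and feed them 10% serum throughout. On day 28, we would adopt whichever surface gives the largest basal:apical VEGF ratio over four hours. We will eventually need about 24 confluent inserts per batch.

Please change the selection rule, because it can steer you toward bare inserts over coated cultures whose membranes are polarized. In your system, the four-hour ratio on laminin is roughly flat and widely scattered, even though bestrophin-1 (BEST1) lies basolaterally, where it belongs.

Reserve inserts from each surface for BEST1 staining before eliminating any. Image 10 µm cryosections at 63× and divide basolateral intensity per unit area by the apical equivalent. Anything above one indicates basolateral enrichment. This distinguishes few surfaces, so present it beside VEGF amounts and use transepithelial resistance and morphology to help you choose.

I would build the model on laminin. Apply 20 µg/mL at 100 µL/cm², which is 112 µL per insert. Seed in 10% serum and reduce it to 5% three days later. Expect around three times the day-28 resistance of laminin left in 10%, with about a fifth of cultures never becoming confluent. BEST1 localization in 5% still needs confirming, so stain that condition too. Seed 30 inserts to get about 24, and add extras for sectioning.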